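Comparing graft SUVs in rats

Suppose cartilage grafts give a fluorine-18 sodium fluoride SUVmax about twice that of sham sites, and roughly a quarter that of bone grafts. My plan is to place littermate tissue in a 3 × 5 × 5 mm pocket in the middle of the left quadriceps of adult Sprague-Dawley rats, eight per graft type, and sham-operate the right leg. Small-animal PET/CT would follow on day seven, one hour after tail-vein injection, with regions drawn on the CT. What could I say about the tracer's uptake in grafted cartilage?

Fluoride reaches tissue through the blood and is retained mainly by exchange onto accessible calcium phosphate mineral. Strong uptake in bone grafts and much weaker uptake in cartilage therefore make physical sense, but two things could affect the reading of the smaller signal.

The first is spill-over from the brightly labelled femur, since SUVmax can be set by a single voxel at the edge of a region. To create the twofold difference, the femur would have to add roughly a whole sham signal more on the grafted side. Small-animal PET resolves roughly 1 to 2 mm, and a pocket in the middle of an adult rat's quadriceps should lie several millimetres from the bone, where little spill remains. The sham site also has a femur beside it, so any residual contribution is largely shared and would tend to shrink the ratio. With matched regions drawn on CT clear of the cortex, this is an unlikely explanation.

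The second is what holds the tracer. The sham accounts for surgical injury, but a graft can also bring calcified cartilage or provoke a local host reaction. At such low uptake, either could contribute appreciably. That limits claims about mechanism, although the uptake would still be associated with the graft. Likewise, partial-volume losses in pieces this small mean that the ratios describe the imaged sites and only approximate the true tissue concentrations.

The supported statement is that, at day seven and one hour after injection, cartilage grafts show modest fluoride uptake, with an SUVmax about twice that of sham-operated muscle and a quarter that of bone grafts. The design is suitable for that comparison. Attributing the uptake to new mineralisation, ossification or graft viability would be a further claim requiring histology.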